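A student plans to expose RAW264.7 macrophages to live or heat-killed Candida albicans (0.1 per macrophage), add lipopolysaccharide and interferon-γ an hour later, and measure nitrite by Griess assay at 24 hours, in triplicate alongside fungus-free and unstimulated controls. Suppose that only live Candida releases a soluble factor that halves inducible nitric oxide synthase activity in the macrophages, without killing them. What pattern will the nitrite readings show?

The Griess assay measures nitrite accumulated from nitric oxide, so it reflects synthase activity summed over the incubation. A factor released too late would miss part of that output, but the enzyme takes several hours to appear after stimulation, giving the growing Candida time to act before most nitrite is made.

Unstimulated wells will therefore read near background. Stimulated, fungus-free wells will read high, typically a few tens of micromolar, and wells with heat-killed Candida will be similar, since this small dose adds little to an already strong stimulus. Wells with live Candida will contain roughly half as much nitrite as either, while remaining clearly above the unstimulated controls.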